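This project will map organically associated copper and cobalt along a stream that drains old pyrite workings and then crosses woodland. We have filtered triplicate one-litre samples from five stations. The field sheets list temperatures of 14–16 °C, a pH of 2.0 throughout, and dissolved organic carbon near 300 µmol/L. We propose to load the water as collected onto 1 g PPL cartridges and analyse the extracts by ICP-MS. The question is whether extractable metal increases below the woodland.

The samples will be loaded as collected. Untreated fresh water gives poor yields when it is near pH 8, because charged organic ligands escape the sorbent and take their metals along. Such water benefits from acidification to pH 2. This stream is already at pH 2 at every station, so the adjustment has nothing to add.

After reserving filtrate for carbon and total dissolved metals, we will prepare each cartridge with methanol and then 0.01 M HCl. Each litre supplies about 0.3 mmol carbon, comfortably within capacity. Slow loading will be followed by two cartridge volumes of 0.01 M HCl, nitrogen drying and elution with 6 mL methanol into weighed vials. Aliquots will be taken to dryness, dissolved in 1 M nitric acid containing rhodium and sonicated for 15 minutes.

We will subtract procedural blanks and express each result as metal extractable by PPL at pH 2 per litre of stream water. Differences between stations above and below the woodland will be reported with the variation among replicates.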